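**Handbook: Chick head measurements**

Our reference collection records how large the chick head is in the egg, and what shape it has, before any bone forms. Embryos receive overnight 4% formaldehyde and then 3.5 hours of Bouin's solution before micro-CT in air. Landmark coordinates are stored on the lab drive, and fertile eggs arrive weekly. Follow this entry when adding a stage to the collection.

Divide every centroid size by the fraction that its fixation protocol retains before calling it a living size. Scanner calibration only ensures that the processed specimen is measured accurately.

1. **Use 0.735 provisionally for Bouin's.** This treatment can take roughly a quarter off the linear size of an early mouse head, which a routine 10–20% allowance will not cover. A reading of 5.0 mm becomes about 6.8 mm. Adding back the lost percentage undercorrects, and so does taking a cube root, because centroid size is linear.

2. **Check the factor in chicks.** Its support is thin and comes from flat images of day 10.5 mice, and experience varies between laboratories. It assumes equal shrinkage in every direction and should not be used for ossified skulls.

3. **Spread each batch across candidate fixatives and count somites.** This keeps developmental differences from passing for chemical effects.

4. **Photograph each embryo fresh, after fixation and after scanning.** Keep it submerged in the same pose, since tilting imitates deformation.

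5. **Place identical landmarks and divide each step's mean centroid size by the fresh mean.** These ratios show where size is lost, and the final one replaces 0.735.

6. **Assess shape separately.** Superimpose the configurations, regress out somite stage, and compute each embryo's Procrustes distance from its fresh state. Rescaling cannot undo distortion.

7. **Reposition and remeasure about ten embryos on different days.** A processing effect is credible only if it exceeds this error.

8. **Choose a fixative on both criteria.** Formaldehyde with glutaraldehyde generally loses just 2–8%, but heads in the 1% glutaraldehyde version may sag in air. Begin with overnight 4% formaldehyde plus 5% glutaraldehyde and an hour of iodinated contrast.

9. **Record the raw size, factor and rounded estimate.** Later users need these to avoid pooling uncorrected sizes across fixatives.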